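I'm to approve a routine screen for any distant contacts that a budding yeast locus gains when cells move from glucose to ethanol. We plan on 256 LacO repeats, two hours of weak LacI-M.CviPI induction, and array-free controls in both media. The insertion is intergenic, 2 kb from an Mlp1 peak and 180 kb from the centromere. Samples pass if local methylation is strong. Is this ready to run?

The screen is meant to search widely, yet its probe sits almost on a mooring. Something tied that closely probably sweeps a small volume and misses partners however well it labels.

Mlp1 marks a nuclear pore attachment, so our array is likely to undercount in both media. Two short, similar lists could persuade us that carbon source changes little, when most contacts were never within reach. Our pass criterion wouldn't catch this, since local signal stays strong beside a pore.

So it isn't ready. Within about 3 kb of a pore site, a viewpoint detects several-fold to over tenfold fewer distant contacts than at 6–9 kb. I'll ask for the array to be rebuilt 7–9 kb from the nearest Mlp1 peak, checking both sides and both media. That distance will accompany every count, and any sparse result from the original insertion will be marked as a possible placement effect.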